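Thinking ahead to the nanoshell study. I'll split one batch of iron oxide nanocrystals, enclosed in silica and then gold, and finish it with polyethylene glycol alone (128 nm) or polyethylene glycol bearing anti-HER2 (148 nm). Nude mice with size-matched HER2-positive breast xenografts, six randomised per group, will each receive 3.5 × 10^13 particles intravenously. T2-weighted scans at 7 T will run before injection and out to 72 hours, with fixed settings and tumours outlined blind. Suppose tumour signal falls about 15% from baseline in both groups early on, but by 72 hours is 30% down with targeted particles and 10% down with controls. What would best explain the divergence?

T2-weighted darkening responds to iron oxide wherever it sits, whether in blood, interstitium or cells. Without HER2 binding, both groups should darken through vascular delivery and passive leakage, then follow broadly similar courses. The matching early 15% falls suggest comparable delivery, and the shared batch makes unequal magnetic loading unlikely.

The targeted particles are larger and carry protein, which could alter retention nonspecifically. However, a 16% diameter increase is a weak explanation for a threefold difference in signal loss, and antibody coating usually hastens blood clearance. Uptake by tumour macrophages could contribute, but it would have to outweigh binding to abundant HER2. Necrosis or haemorrhage can also darken tumours, but should not favour one randomised, size-matched group.

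Clustering inside cells changes relaxivity, so darkening is not proportional to particle content. That could alter the size of the gap, although clustering after receptor uptake would itself reflect targeting.

The dose deserves a check before injection. If each gold-shelled particle weighs a few femtograms, 3.5 × 10^13 amounts to roughly 100 mg per mouse, which would be impractical. The count should be verified against measured gold mass, though it applies equally to both groups.

The divergence is best explained by HER2-mediated binding and probably internalisation, which retain targeted particles as they arrive while unbound controls clear from the tumour and its blood. The result supports targeted retention without implying three times as much iron. An isotype-antibody particle would confirm receptor specificity.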